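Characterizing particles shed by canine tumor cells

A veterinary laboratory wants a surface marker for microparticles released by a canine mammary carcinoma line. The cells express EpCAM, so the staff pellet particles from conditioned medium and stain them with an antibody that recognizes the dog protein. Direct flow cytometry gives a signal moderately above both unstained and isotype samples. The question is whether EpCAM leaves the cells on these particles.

Answering it requires knowing how brightly this antibody stains particles that have no EpCAM. Nonspecific attachment varies between antibodies, so an isotype can underestimate it, and a tube without particles misses it entirely. An apparent doubling of fluorescence can arise from background alone.

The investigator should select other canine cells, preferably of several types, and verify that they lack EpCAM. Microparticles are harvested from these and the carcinoma cells under identical serum-free conditions. Equal quantities receive the same filtered conjugate at the same titrated concentration, alongside a known positive control. Annexin V-positive and annexin V-negative events are evaluated separately, using this relation:

Specific signal = carcinoma particle fluorescence − EpCAM-negative particle fluorescence.

EpCAM counts as detected when this value is reliably larger than the variation among negative preparations. Similar shifts mean that no specific staining was found, although small or dim vesicles may have been missed. Evidence for the approach is narrow, so each new antibody needs its own background measurement. The comparison also depends on known cellular origin and cannot be carried directly over to canine plasma.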